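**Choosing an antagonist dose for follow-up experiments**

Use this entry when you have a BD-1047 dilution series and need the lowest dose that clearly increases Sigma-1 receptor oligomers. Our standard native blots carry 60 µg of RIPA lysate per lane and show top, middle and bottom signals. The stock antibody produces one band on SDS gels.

1. Set the top signal aside. It is probably background despite the clean SDS result, and including it flattens the dose response.
2. Add a native knockout lane, because this pattern is not widely verified. Count only signals that vanish there.
3. Also try 25 µg, which should reduce background, although fading is not proof.
4. Confirm that antagonist shifts bottom signal into the middle, supporting their assignment as protomers and oligomers.
5. Plot middle/(middle + bottom) against dose, so that only receptor contributes. Choose the lowest dose reproducibly above vehicle.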